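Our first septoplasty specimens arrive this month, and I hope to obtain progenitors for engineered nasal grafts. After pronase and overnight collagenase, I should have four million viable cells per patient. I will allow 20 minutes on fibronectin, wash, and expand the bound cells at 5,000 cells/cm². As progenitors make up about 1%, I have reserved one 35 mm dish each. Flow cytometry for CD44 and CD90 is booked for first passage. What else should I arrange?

Arrange much more incubator space. Your dish suits 40,000 cells, but you may have over two million. Fibronectin can retain about half of a fresh septal digest, so progenitor frequency is a poor guide to yield.

1. Size the culture from 4 million × 0.55, which is 2.2 million cells, or 440 cm² at your density. Patients may range from about 35% to 70%. The high end needs 560 cm², so stock eight T75 flasks each, with more for controls.
2. Determine the real yield on the day by subtracting the cells in the pooled medium and washes from the number plated. Back this up with microscope counts, since subtraction treats every lost cell as bound.
3. Culture the washed-off cells and a reserved portion of the original digest alongside the bound cells. Compare them at equal passage, expecting broadly similar growth.
4. Book a second cytometry session for the fresh cells. CD44 and CD90 typically go from a minority of cells to a large majority by first passage in all three groups. Your current booking would give an impressive result without demonstrating enrichment.
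5. Put all three groups through bone, fat and cartilage induction together. Whether the washed-off cells are multipotent is unresolved.
6. Let three-dimensional matrix decide which cells go into grafts. Measure glycosaminoglycan and stain sections after 21 days in alginate. Bound cells have no proven edge over unsorted cells, and can stain more weakly despite higher aggrecan RNA in monolayer. Assay both type I and type II collagen, because the collagen evidence points in different directions.

For grafts alone, the unsorted digest is a sensible starting choice. For true progenitors, add sparse plating, pick clones, and show that they keep dividing.

Other groups' findings are mixed, and a modest benefit could have been overlooked. Repeat the comparison in several patients, and revise the 0.55 to suit your own digestion, coating and washing.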